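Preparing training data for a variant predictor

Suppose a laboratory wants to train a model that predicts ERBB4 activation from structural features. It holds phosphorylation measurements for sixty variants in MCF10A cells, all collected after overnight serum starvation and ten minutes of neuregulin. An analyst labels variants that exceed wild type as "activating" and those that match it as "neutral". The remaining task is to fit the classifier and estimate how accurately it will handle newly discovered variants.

The neutral labels need testing first. Brief stimulation can conceal activating variants, and a classifier would learn those errors. Treat matches as unlabelled until phosphorylation has been measured under growth-assay conditions: eight days without EGF in 10% serum, with and without 50 ng/mL neuregulin-1β throughout. Within each condition, calculate (variant phospho/total ERBB4) ÷ (wild-type phospho/total ERBB4). Values reproducibly above one support activation, whereas negatives require a second cell model. The eight-day duration rests on limited evidence, so confirm in every run that a known activating variant, such as S303F, exceeds wild type.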